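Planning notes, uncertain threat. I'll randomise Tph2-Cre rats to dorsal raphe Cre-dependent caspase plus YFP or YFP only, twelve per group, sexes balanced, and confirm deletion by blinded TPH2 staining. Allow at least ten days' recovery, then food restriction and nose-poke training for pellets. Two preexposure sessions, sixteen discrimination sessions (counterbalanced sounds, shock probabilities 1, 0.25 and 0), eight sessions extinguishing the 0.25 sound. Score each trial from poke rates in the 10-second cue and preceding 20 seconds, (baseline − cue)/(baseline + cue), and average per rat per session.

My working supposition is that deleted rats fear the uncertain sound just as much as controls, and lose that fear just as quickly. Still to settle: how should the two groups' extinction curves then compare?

A hungry rat enters the chamber, settles into poking for pellets, hears a sound and pauses according to how much it expects shock. Losing dorsal raphe serotonin neurons could alter its appetite or activity, and hence its baseline poking. However, each cue is compared with that same rat's preceding 20 seconds. A rat falling from 40 to 10 pokes per minute scores 0.6, as does one falling from 20 to 5, so a general change in vigour cancels.

That cancellation weakens when pokes are so sparse that a ten-second cue is often empty by chance, giving a score of 1, or an undefined score if the baseline is also empty. Trained, food-restricted rats should poke a few tens of times per minute. On a rough random-count estimate, a drop from 30 to 20 per minute shifts the mean score by only 0.01 to 0.02. A substantial false difference would require deleted rats to work very little for food, which is unlikely and would be obvious in the recorded baselines.

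The other question is whether the rat is still in the intended state when extinction begins. Ten days may be short for complete viral expression and cell death, but poke training and eighteen further sessions add weeks, and the deletion is permanent and checked by staining. The rat then hears a sound that already went unshocked three times in four, so the change becomes apparent only slowly. Both groups share that history.

If the supposition holds, the two extinction curves should overlap within sampling error. They should begin at a similar level of suppression, probably between the earlier safe and certain-shock values, and decline gradually at the same rate towards zero, without necessarily reaching it in eight sessions. Neither a group difference nor a group-by-session interaction is expected, even if baseline poke rates differ moderately.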